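# The slow-wave reversal lies deeper in juvenile rat hindlimb cortex

## Adult landmarks give the wrong layer

In the hindlimb somatosensory cortex of urethane-anaesthetised rats, delta waves reverse polarity abruptly about 400 µm below the pia in adults, in layers II–III. At postnatal days 14–16, they reverse **deeper, at about 750–900 µm, in layers IV–V**. The juvenile reversal is gradual and sometimes barely visible. The main delta component is most negative in layer VI rather than layer V, although raw power has no clear peak at days 14–15.

Take care whenever you use adult slow-wave landmarks to place electrodes or label layers in young animals. Copying the adult depth puts you 350–500 µm above the reversal, and scaling down for a smaller brain worsens the error. Calling the juvenile reversal "layers II–III" mislabels middle-layer recordings as superficial.

## Synaptic currents set the depth

Layer thicknesses are similar at both ages, although modest differences remain possible. The adult reversal lies nearer the surface because of excitatory currents in the upper and middle layers, which contribute little to juvenile delta waves. Blocking those currents in adults moves the reversal down to a juvenile-like depth.

A likely reason for the age difference is that middle-layer pathways are still immature. Alternatively, anaesthesia may suppress them more in young animals.

## Calibrate the reversal for your age group

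Before fixing electrode depths, record slow waves in two or three animals of your own age group, area and anaesthetic state, using a linear probe that spans the cortex and a distant reference, such as a neck wire. Measure from the pia to where the dominant delta waves change sign, and identify that layer from a dye-marked track, correcting for tissue shrinkage.

This is a workable way to make the reversal a layer marker for that age. In the juveniles described above, look first at 750–900 µm, then set fixed contacts from your own profiles.

Not every landmark shifts. The main upper-layer gamma component, isolated by 20–80 Hz filtering and independent component analysis, has nearly the same depth profile at both ages. It is a workable guide, as is histology, when the delta reversal is unclear.

## Other ages, areas and states

The juvenile profile holds in both sexes and keeps its shape under deeper urethane anaesthesia. It may or may not carry over to other ages, areas, species, anaesthetic conditions or waking, so neither set of depths is a safe default there. Assign layers from the delta reversal only once you have matched it to anatomy in your own preparation.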